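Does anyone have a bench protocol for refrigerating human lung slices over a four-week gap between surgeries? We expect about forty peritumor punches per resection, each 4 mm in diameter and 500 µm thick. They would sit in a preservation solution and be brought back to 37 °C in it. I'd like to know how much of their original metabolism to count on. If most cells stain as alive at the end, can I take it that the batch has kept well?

Leave both iron chelators, deferoxamine and LK 614, out of the solution, and use otherwise normal TiProtec. People usually include them because they protect many cell types against cold injury. In human lung punches stored for three to four weeks and rewarmed in their storage solution, though, they lower metabolic activity measured with Alamar Blue. At four weeks, count on about half of fresh activity without them, which is around five times what you get with them.

A good stain is not enough to pass the batch. Live/dead dyes show esterase activity and intact membranes, whereas Alamar Blue shows reducing activity, and similar-looking slices can differ severalfold in the latter.

1. Rest the freshly cut punches overnight in culture medium.
2. For the baseline, place three punches in separate wells, each containing 445 µL warm phenol-red-free DMEM/F-12 and 5 µL Alamar Blue. Include wells without tissue as blanks.
3. Shake for 2 h at 37 °C, then read fluorescence with excitation at 560 nm and emission at 590 nm.
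4. Transfer each punch to 500 µL chelator-free TiProtec containing 1% penicillin/streptomycin.
5. Hold at 4 °C with no solution changes.
6. Rewarm in that same liquid for 3 h at 37 °C.
7. Repeat the assay in triplicate, alongside any staining you want.
8. Calculate percent activity retained as 100 × (final reading − blank) / (baseline reading − baseline blank).

The reason for the effect is unsettled. The chelators may deprive respiratory enzymes of iron, or they may reversibly suppress dye reduction, in which case a higher reading need not mean healthier tissue. Leaving them out raises the reading just after rewarming either way.

For your four-week gap, put all forty punches into chelator-free TiProtec and judge the batch by the percentage from step 8.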